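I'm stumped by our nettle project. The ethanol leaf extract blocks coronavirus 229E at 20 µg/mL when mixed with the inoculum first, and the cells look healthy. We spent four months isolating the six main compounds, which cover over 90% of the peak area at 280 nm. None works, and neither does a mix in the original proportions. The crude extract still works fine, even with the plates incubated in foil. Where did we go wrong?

Most likely the active was never among those peaks. Ninety percent of the area at 280 nm can be a small share of the mass, and it excludes anything that is present in traces, absorbs weakly or stays on the column. The inactive mixture argues against synergy among the six.

My first suspect is chlorophyll breakdown products such as pheophorbide a, which act on viral envelopes. It can work at tens of ng/mL, so a few tenths of a percent of your extract could explain everything. Foil does not exclude it: light enhances its effect, but activity can persist with dark incubation, and cabinet lighting during mixing may contribute. Next come fatty acids and other lipids, nearly invisible at 280 nm, then polymeric phenolics retained on the column. Nettle lectin is unlikely in an ethanol leaf extract.

First, quantify pheophorbide a in the crude by HPLC at 650 nm against a standard. Its potency varies between labs, especially in the dark, so run dilution curves of the standard and crude together under your usual lighting. Plot both against pheophorbide a concentration. If they overlap, it probably explains your activity. If the crude is clearly more potent, look for related late peaks near 410 and 665 nm, and try a hexane partition for lipids and PVPP treatment for phenolics.

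Failing that, collect an entire HPLC run as time slices, including the solvent front and a strong isopropanol wash. Test each slice and the recombined pool at doses equivalent to the crude. An inactive pool points to retention or decomposition. Any side fractions still in your freezer are worth testing now.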